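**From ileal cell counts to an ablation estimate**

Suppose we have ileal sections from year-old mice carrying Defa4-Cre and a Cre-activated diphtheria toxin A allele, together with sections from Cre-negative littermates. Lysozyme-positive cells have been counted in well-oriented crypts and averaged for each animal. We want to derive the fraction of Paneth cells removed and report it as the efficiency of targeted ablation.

Each count reflects cell production minus cell loss. When Defa4-Cre deletes Atoh1, older mice can lose secretory lineages throughout the small intestine while the colon is spared, possibly because surviving recombined cells establish mutant crypts. Lysozyme counts alone would then understate the phenotype.

Here, recombination kills the cell, so it should leave no mutant clone to accumulate. The usual calculation applies. If controls average C Paneth cells per crypt and ablation removes a fraction f, ablated mice average M = C(1 − f). Rearranging gives f = 1 − M/C. Report this with uncertainty calculated across mice.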